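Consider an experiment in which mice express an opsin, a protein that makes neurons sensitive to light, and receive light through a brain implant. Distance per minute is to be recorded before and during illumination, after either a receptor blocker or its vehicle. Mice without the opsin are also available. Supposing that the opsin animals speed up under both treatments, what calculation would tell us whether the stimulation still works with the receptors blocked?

Subtract the change in drugged opsin-free mice from the change in drugged opsin mice. To see why, define change as light-on minus baseline distance per minute, avoiding ratios because a suppressed baseline inflates them.

Let S be the opsin's contribution and N everything else, and assume that they add. Then the mean changes are:

Opsin mice on drug = S(drug) + N(drug)

Controls on drug = N(drug)

Controls on vehicle = N(vehicle)

Subtracting vehicle controls leaves S(drug) + N(drug) − N(vehicle), which equals S(drug) only if the drug leaves N unchanged. That condition fails for mice given 1 mg/kg raclopride and pulsed green light in the ventral hippocampus, where opsin-free animals increase their open-field locomotion on the drug but not off it. The result can thus be positive when S(drug) is zero.

Arousal by flashes and upward drift are both only candidate explanations, but subtracting drugged controls cancels N(drug) under either.

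Therefore give both groups both treatments in counterbalanced order, matching light power, timing and previous exposure. Estimate S within each treatment, and claim survival only when the confidence interval for S(drug) is wholly positive.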